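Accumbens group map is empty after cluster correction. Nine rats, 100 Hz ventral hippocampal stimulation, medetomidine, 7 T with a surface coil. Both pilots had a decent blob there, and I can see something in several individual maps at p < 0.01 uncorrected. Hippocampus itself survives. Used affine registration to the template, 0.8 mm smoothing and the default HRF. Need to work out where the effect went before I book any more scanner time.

My best bet is that the individual responses don't line up. Accumbens is small, and affine registration won't correct the ventral EPI distortion you get at 7 T.

First, draw an anatomical accumbens ROI on each rat's native EPI and extract its beta, average time course and temporal SNR. That separates the main possibilities:

- If betas are consistently positive, check alignment using the anterior commissure and ventricles. Fix scatter by registering through each rat's anatomical with a nonlinear template warp, adding distortion correction if you have the scans.
- If responses are visible but poorly fitted, suspect the default HRF, which is usually human and too slow. Try one peaking around 2 to 3 s, or a flexible basis set.
- If weak rats have low temporal SNR, coil depth or dropout is limiting you. Local shimming, a shorter TE or better coil placement should come before more animals.
- If only some respond despite good signal, compare electrode positions, hippocampal response sizes and time under medetomidine with the pilots. Also check each unfiltered hippocampal trace. A first response that stays elevated long after stimulation suggests afterdischarges, which can alter later responses too. If only some rats show this, compare late, stable trains between those and the rest, alongside the pooled result. The effect on accumbens is uncertain, and confirming afterdischarges takes electrophysiology.

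If all that looks good, cluster correction may simply be penalising a small focus. Your pilots justify an anatomical ROI test or small volume permutation test, provided they aren't among the nine. Report it as a follow-up to the whole brain analysis, and hold off booking until you've seen those nine betas.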